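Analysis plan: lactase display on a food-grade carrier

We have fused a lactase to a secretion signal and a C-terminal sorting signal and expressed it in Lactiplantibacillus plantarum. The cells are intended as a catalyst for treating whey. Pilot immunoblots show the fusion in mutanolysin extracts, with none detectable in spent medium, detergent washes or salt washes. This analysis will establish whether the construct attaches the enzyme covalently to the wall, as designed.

The essential step is to build the same fusion with a disrupted sorting motif and analyze it alongside the original. A host lacking every sortase is an acceptable alternative. A large fusion could be trapped in the wall or bind it firmly enough to survive both washes, and mutanolysin would still release it. Our pilot pattern could therefore appear without any sortase reaction.

**Samples.** We will grow both constructs under the same conditions, with an empty-vector strain to check antibody specificity. After collecting the medium, we will divide each cell pellet into four portions. One will receive 0.5% SDS for 90 minutes at 25 °C, one 1 M LiCl for an hour at 42 °C, one buffer only, and one mutanolysin in 0.5 M sucrose with protease inhibitors. Both washes are required because each can remove proteins that the other leaves behind.

**Quality checks.** Every lane will represent the same amount of cells, defined as optical density multiplied by culture volume. Blank wash lanes will count only if the washes release a known non-covalently bound protein.

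**Primary comparison.** We will compare the constructs across all five fractions. More fusion in the mutant's medium or washes will be reported as motif-dependent anchoring. We will not require its digest band to vanish, since unanchored protein can remain in the wall.

**Unresolved outcome.** Matching patterns will neither establish nor exclude a covalent link. In that event, we will purify walls, boil them in SDS and test for retained fusion, or look for the peptidoglycan-linked peptide by mass spectrometry.

**Reporting.** Until the comparison is complete, we will describe the enzyme as tightly associated with the wall, consistent with the design but possibly held non-covalently. There is too little evidence to say how likely that alternative is. We will claim direct demonstration of the bond only after chemical analysis.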